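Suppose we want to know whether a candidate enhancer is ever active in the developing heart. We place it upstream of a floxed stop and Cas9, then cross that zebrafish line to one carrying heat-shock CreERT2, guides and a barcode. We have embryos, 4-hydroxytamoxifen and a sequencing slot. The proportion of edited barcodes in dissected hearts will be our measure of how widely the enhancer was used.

Pulse the heat many times while the drug stays present. After an early 35-minute shock at 37°C and a night in 10 µM 4-hydroxytamoxifen, load day-old embryos singly into PCR tubes of the same solution. Have a thermocycler alternate 25 minutes at 37°C with 45 at 28.5°C, sixteen times. Why bother, when excision is permanent? Each burst of CreERT2 seems to unlock few cells, so even three scattered shocks could make your enhancer look nearly silent. Cycling can roughly quadruple editing, at the price of longer deletions. Support comes from one system, so verify yield and survival in yours.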